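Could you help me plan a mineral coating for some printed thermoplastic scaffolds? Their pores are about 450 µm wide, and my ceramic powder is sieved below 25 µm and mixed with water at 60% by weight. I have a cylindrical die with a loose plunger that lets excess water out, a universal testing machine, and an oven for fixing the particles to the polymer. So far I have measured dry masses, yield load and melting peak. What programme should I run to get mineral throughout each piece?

The mass a scaffold gains in this process comes from particles that ride in with flowing slurry and then embed in the heated polymer. Your plunger also drives water out of the die, and on a slow stroke the slurry probably thickens too much to enter. A customary testing speed of 1–5 mm/min can therefore reach full load yet coat very little, even with pores as generous as yours.

Programme displacement control at 100–200 mm/min, continuing without a slow final approach to a target force below yield. Try this on a spare. If the load overshoots, set the stop trigger lower and keep the speed.

Leave the packed powder in place to support the struts, and heat slightly above your melting peak. Cool, sonicate in water for 30 minutes, and dry. Divide mass gained by final mass to get the coating fraction, and cut one piece open to inspect its centre.

The speed guidance rests on preliminary evidence from one system. Confirm it by varying speed at fixed force and heating, then work where mass gain levels off.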